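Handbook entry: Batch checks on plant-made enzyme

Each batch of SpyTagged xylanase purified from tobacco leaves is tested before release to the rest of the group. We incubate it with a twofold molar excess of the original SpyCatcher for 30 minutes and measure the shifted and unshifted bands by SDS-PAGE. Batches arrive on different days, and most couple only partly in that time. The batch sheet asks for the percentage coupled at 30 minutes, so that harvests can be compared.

1. Set up the gel and heat block before starting. The sample must be run on the spot, because boiling in SDS may not end coupling permanently. Some SpyCatcher may refold and react in the stored tube, whereas electrophoresis separates the partners.

2. Prepare unreacted xylanase at the same loading as the reaction. Include a common unreacted reference on every gel so that different days can be compared.

3. At 30 minutes, add SDS buffer, heat at 95 °C for five minutes, and run immediately. Do not collect batches for a monthly gel, since older harvests could look better merely through longer storage.

4. Record 1 − U/U0, where U is the remaining unshifted xylanase signal and U0 is the signal from that batch's unreacted lane. Multiply by 100 for the sheet.

5. Before allowing any storage, divide a partly coupled reaction into replicate aliquots. Run some at once and the rest after the longest intended wait, including thawing and warming. This shows whether your handling changes the answer.

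6. Also boil xylanase and SpyCatcher separately, mix them at assay concentrations, and run the mixture fresh and after the same wait. Any conjugate here must have arisen after denaturation. Approve storage only if this band is negligible and the aliquots in step 5 agree within replicate variation.

7. If you need to store samples, consider adding a large excess of free SpyTag peptide before denaturation and freezing at −80 °C. The peptide should use up spare SpyCatcher, but these precautions are unproven and must pass steps 5 and 6.

8. Label results from unvalidated stored samples as upper bounds and repeat those assays. The bond is irreversible, so reboiling cannot rescue them. Inflation of around twofold may be possible, but evidence is limited and its dependence on time and temperature is unknown, so apply no correction factor.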